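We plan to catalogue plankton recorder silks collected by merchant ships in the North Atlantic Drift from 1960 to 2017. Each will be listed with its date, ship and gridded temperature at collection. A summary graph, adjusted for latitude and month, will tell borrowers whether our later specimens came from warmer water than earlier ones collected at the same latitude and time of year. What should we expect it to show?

Your collection points can wander, and on a gradient a change of position changes the reading. Similarly, a DNA replication origin looks stronger when a deletion brings the measured site nearer its peak of activity.

Such wandering probably explains why recorder locations in the Drift cool while the province warms. Anyone equating the two trends could get even the sign wrong, and should first fit one model to both the sampled cells and the whole grid.

Your question, though, concerns only the water that the specimens came from. If ships went to colder places, the specimens really did come from colder water, and borrowers should see that. Go ahead with the matched temperatures, fit month, latitude and year, and caption the graph as adjusted temperature at collection. Expect a flat or falling line.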